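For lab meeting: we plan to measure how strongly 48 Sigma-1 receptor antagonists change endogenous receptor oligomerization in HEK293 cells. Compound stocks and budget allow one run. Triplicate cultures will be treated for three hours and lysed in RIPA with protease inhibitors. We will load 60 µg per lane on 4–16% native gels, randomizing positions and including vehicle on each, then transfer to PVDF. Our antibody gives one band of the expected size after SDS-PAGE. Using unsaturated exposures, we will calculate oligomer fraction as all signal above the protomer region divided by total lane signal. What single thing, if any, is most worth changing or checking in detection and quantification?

The proposed ratio counts everything above the protomer as oligomeric Sigma-1 receptor, so the question is what could distort that signal. Unequal loading largely cancels within each lane, unsaturated exposures avoid clipping, and randomized positions with vehicle on every gel handle gel-to-gel variation. Size-dependent transfer may bias the absolute fraction, but should do so similarly across compounds. RIPA can disrupt assemblies, which limits the result to complexes that survive extraction, although all samples share that limitation.

The identity of the signal is less well protected. A single band after SDS-PAGE shows that the antibody is selective among denatured proteins. A native blot presents different surfaces, including folded proteins and large assemblies, and at 60 µg per lane even weak recognition of an abundant complex could rival the signal from an endogenous receptor. Position offers little help, because a membrane protein migrates with detergent, lipid and partners, and genuine receptor may itself form a ladder or smear. Any unrelated band in that broad upper region would be scored as oligomer.

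As an illustration, suppose a compound lowers true oligomer from 50 to 25 units out of 100. With another 100 units of unrelated signal high in the lane, the measured fraction falls from 0.75 to about 0.63, halving the apparent change. A compound that only altered receptor abundance would also appear to change oligomerization. Triplicates would reproduce these errors faithfully, and vehicle normalization would not remove them.

Such cross-reactivity is not certain, but nothing in the design would reveal it, and there is no second run. Testing for it consumes no compound.

The most worthwhile check is therefore to run untreated wild-type and SIGMAR1-knockout lysates, or a strong knockdown, through the exact native protocol before the screen. If the signal disappears with the receptor, the planned calculation can stand. Persistent discrete bands should be excluded from both numerator and denominator, while an overlapping smear calls for another antibody. Without that comparison, there is a material risk of precisely measuring something other than receptor oligomers.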